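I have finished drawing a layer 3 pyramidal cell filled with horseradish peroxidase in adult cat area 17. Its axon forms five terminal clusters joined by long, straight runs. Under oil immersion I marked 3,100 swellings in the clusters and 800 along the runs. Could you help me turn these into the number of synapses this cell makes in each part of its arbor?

Equating swellings with synapses would inflate your figure for the straight runs about 1.8-fold. Only about half of the swellings there are synaptic, while the others hold mitochondria but no vesicles. Inside clusters, nearly every bouton makes a synapse.

Keep your two tallies apart, and multiply the cluster count by 1 and the count along the runs by 0.55. That gives about 3,100 plus 440, or roughly 3,540 synapses. The 0.55 rests on limited evidence, so check some of your own swellings by serial electron microscopy if you can.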